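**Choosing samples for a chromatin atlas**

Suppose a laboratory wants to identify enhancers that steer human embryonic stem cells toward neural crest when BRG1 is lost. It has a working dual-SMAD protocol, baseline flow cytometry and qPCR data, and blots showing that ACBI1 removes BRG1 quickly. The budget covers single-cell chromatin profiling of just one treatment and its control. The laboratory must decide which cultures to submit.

An endpoint profile reflects decisions made days earlier, when the induction signal met the chromatin then present. If degrader and signal arrive together, residual BRG1 may still act, or chromatin may lag behind protein loss. These possibilities have not been separated, but the practical consequence is the same. Cultures can lack BRG1 at harvest and contain almost no crest to profile. Deplete first, and establish the schedule with inexpensive assays.

1. On day −1, add 0.5 µM ACBI1 or matched DMSO in pluripotency medium. This step matters most.
2. On day 0, check parallel wells for BRG1 loss and continued OCT4 and NANOG expression. Seed 200,000 single cells/cm² on Matrigel in induction medium with compound and 10 µM Y-27632.
3. Replace medium and compound daily through day 9. This is the reference arm.
4. Map onset with additional arms beginning on days 0, 1, 2 and 3, each treated to the end.
5. Map duration with arms beginning on day −1 and washed out on days 0, 1, 2 and 3. Verify BRG1 recovery, which should occur within 24 hours.
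6. On days 6 and 9, gate jointly for NGFR-positive, SOX2/PAX6 double-negative cells, and assay PAX3 and MSX1 by qPCR. Many other cells retain PAX6, so that marker alone is misleading.
7. Submit the shortest treatment that matches the reference for crest, along with its vehicle control.

Expect washout on day 2 or 3 to suffice. Day 1 washout loses over half the crest even though dorsal transcripts rise fully, and pretreatment alone yields none, so qPCR should not decide the choice. Budget for crest being only about a tenth of cells.

These timings derive from one line and protocol, and leads under 24 hours are untested. Repeat the mapping whenever the system changes. Because ACBI1 also degrades SMARCA2 and PBRM1, confirm with SMARCA4 knockdown started 72 hours before induction, expecting a similar but not identical phenotype.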